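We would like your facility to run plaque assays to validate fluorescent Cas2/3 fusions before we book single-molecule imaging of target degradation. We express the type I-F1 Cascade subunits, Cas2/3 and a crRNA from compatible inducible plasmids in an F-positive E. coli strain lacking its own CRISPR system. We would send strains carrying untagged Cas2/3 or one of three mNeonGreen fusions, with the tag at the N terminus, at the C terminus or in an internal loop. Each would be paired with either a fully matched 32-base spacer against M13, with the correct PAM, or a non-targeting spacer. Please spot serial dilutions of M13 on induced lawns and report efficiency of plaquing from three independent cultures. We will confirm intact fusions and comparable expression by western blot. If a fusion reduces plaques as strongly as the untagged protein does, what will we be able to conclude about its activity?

A fall in plaques would tell me that M13 cannot spread through the lawn, whereas your imaging needs Cas2/3 to unwind and degrade DNA. So I have to ask whether the cells could be protected without that activity.

Some alternatives are already covered. M13 needs the F pilus, and the burden of induction could reduce infection, but the matching non-targeting strains should reveal that. The host has no CRISPR system to supply a replacement nuclease. Your western blots should catch substantial cleavage of the tag, or overexpression that compensates for a weak fusion.

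What remains is Cascade itself. With a perfect spacer and the correct PAM, it can bind tightly to the double-stranded replicative form of M13 without Cas2/3. That genome is small and packed with genes and signals needed for propagation, so a bound complex could obstruct transcription or replication enough to suppress plaques. How much it would do so depends on the target's position and strand, and I cannot predict that here. The non-targeting spacer removes binding and degradation together, so it cannot separate them. If binding is sufficient, a completely inactive fusion would look as good as the untagged protein.

As the experiment stands, then, I am confident only that equal protection would show that the fusion strain still blocks M13 in a spacer-dependent way. It would not establish that the fusion degrades DNA.

I would run the assays with one addition, which is untagged Cas2/3 carrying an inactivating mutation in its HD nuclease site, paired with each spacer and expressed comparably. If plaques return with that mutant while a fusion protects like the wild type, you have good evidence that the fusion retains nuclease function, though not necessarily its normal speed or processivity, and I would book the imaging. If the mutant also protects, this spacer cannot validate the fusions, and the booking should wait for a direct test of target degradation.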